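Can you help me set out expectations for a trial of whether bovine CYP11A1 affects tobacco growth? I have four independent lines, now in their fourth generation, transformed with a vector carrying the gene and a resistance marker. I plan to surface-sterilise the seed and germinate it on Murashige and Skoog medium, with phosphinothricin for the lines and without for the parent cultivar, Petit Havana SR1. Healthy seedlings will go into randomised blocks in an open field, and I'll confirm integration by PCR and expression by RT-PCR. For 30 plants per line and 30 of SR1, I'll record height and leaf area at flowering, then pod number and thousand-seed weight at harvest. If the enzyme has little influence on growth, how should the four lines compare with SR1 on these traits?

Height, leaf area and seed production respond to a plant's whole history, so it helps to ask what would still separate your lines from SR1 if the enzyme did nothing.

The most obvious difference is that only the lines germinate on phosphinothricin. A growth check could make them smaller, while picking the strongest survivors could favour them. However, seedlings expressing the resistance marker well inactivate the herbicide by acetylation, and exposure ends at transplanting. To shift adult traits appreciably, the effect would probably have to be visible as unequal transplant size or establishment. With healthy seedlings matched for stage, I would expect little to remain at flowering, and least of all in thousand-seed weight. The marker itself usually has little effect on growth.

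The other difference is what each line inherited from transformation, including its insertion site and any tissue-culture changes. Four generations allow unstable effects to fade, although selfing can also fix mutations. These could noticeably shift one line, usually downwards, but are unlikely to shift four independent lines in the same way. Your PCR and RT-PCR will show that the gene is present and transcribed, without identifying the cause of any growth difference.

If the enzyme has little influence, you should therefore expect all four lines to be close to SR1 on all four traits, with overlapping distributions and no substantial shared shift. As a rough guide, means might differ by several percent to ten percent, with pod number the noisiest and thousand-seed weight the steadiest. A single outlying line would suggest a line-specific effect. Choose seedlings by the same criteria in every group and note their size at transplanting. A large, consistent difference across the lines would be unexpected, and worth confirming against null segregants or an empty-vector line raised identically.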